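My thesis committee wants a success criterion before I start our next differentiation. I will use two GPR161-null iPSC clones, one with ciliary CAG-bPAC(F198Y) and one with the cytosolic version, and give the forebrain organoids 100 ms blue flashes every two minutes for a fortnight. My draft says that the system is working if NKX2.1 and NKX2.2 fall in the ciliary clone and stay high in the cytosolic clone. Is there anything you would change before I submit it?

Remove the requirement that the cytosolic clone stay ventral, because a working system would probably fail it. A fortnight of CAG-driven cyclase activity can reverse this mutant's ventralisation from either compartment. Define success as fewer ventral progenitors in lit cultures than in their own dark siblings, with no comparable drop in the illuminated parent. Predict that outcome for both clones, and pilot continuous 500 nM forskolin to check it, since the supporting evidence is modest. Make ciliary specificity a separate aim, tested by reducing light or expression while measuring cAMP in both compartments.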